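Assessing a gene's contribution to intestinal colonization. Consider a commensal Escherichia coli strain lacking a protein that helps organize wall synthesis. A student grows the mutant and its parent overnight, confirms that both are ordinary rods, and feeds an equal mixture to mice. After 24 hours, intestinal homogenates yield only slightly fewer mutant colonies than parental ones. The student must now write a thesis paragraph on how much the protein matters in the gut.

Calling the protein dispensable would mistake a result about resting cells for a result about the gene. Some envelope mutants are misshapen only while growing, and a deficit that appears to be twofold or less with overnight cells can be tens of fold with exponential cells. Multiplication in the mouse need not reveal it, because bacteria may meet bile in the state in which they were swallowed and divide only after reaching shelter. The essential remedy is the second step below.

1. Image both strains during exponential growth and in stationary phase, measuring length, width and branching. Use the inoculum medium, since medium affects severity. Steady gene expression does not establish a steady phenotype.

2. Dose one group of mice with both strains in stationary phase and another with both in exponential phase. Time each harvest from that strain's growth curve, as the mutant may lag, and inspect the cells actually given.

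3. Keep handling and viable dose equal across groups. Calibrate with colony counts, because shape changes the number of live cells per unit of optical density.

4. For each mouse, calculate the competitive index, CI = (mutant/parent recovered) / (mutant/parent inoculated), using the plated ratio of its own dose. Compare log(CI) directly between groups. The ratio of geometric means estimates the effect of phase.

5. Compete the same mixtures in broth to detect general growth or handling costs. Measure survival after brief bile exposure in each phase to see whether fragility could explain a difference.

6. State the phase beside every CI. Differing groups indicate a phase-dependent defect, while two values near one indicate little contribution in this model at this time. For now, the student should give the stationary CI and say that exponential inocula were not tested.

The evidence for masking is narrow, and early killing remains a proposed explanation. The extra group is most valuable when shape or stress tolerance changes with phase.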